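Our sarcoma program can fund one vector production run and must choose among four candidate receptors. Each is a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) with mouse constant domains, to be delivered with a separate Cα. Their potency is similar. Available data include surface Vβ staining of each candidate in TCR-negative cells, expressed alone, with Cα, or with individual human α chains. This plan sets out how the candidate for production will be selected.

No candidate will be excluded on staining with α alone. Nearly any unopposed α rescues these receptors, so that ranking could discard the best one. Selection will rest on mispairing that survives the competitors present in engineered T cells.

We will retest parental and several unrelated human α chains alongside a nonparental full-length β from another Vβ family. Using each candidate's own Vβ fluorescence, we will calculate (signal with α and β − signal alone)/(signal with Cα − signal alone).

Each candidate will also receive a CDR3α point mutation, verified with Cα to preserve expression and abolish multimer binding. Binding restored by parental α will measure Vα replacement, with and without β and Cα.

The preferred candidate will combine a low index, little restored binding under competition, and strong unsilenced binding with α, β and Cα together. The index is unvalidated, so differences within replicate variation will count as ties.

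Before ordering, we will compare the silenced lead plus parental α against the silenced lead plus Cα in primary T cells, using multimer, titrated peptide and processed antigen. Clinical safety will require separate evaluation.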